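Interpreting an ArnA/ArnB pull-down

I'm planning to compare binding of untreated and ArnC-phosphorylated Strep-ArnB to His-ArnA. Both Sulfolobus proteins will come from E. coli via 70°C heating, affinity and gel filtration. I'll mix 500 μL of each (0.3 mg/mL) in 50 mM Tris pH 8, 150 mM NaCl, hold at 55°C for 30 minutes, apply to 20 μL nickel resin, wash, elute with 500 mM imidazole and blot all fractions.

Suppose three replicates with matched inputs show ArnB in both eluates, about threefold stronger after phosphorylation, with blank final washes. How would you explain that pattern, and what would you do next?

Nickel resin captures His-ArnA, and imidazole releases it with any bound ArnB. ArnA has an FHA domain, which recognises phosphothreonine, so the natural explanation is that ArnC creates docking sites that strengthen the interaction. Blank final washes argue against carry-over of unbound protein.

Could ArnB be binding the resin itself? To explain the increase, phosphorylation would have to triple that sticking, which is unlikely because neither the Strep tag nor phosphate has much affinity for chelated nickel at pH 8. Background shared by both samples would shrink the ratio, though it could contribute to the weaker, untreated band.

I would conclude that phosphorylation enhances binding, possibly on top of a weaker phosphorylation-independent contact. Threefold greater recovery need not mean threefold tighter affinity.

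Next, titrate both ArnB forms against ArnA, with ArnA-free resin setting the baseline, and measure affinities by calorimetry or thermophoresis. Then map the phosphosites by mass spectrometry and test whether mutating those threonines, or the FHA binding pocket, removes the enhancement.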